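Three cysteines grip the iron-sulfur cluster of a certain enzyme. Remove one, rebuild the cluster chemically, and the supposedly crippled protein absorbs light almost normally and keeps much of its activity. The generous supply of iron and sulfur probably compensates for the weaker grip.

In fruit flies, a repressor is placed in chosen neurons to keep an introduced gene silent there. Some repressor lines still let expression through, probably because they make too little to restrain the gene's activator. The common thread is that weakening an activity can leave plenty to detect.

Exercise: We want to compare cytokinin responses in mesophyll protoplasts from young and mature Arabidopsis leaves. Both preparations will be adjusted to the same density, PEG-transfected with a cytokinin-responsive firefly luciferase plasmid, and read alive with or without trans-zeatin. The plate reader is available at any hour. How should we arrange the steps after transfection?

Solution: Fold induction uses an "off" state as its denominator, so any activity remaining in that state shrinks the answer. The untreated promoter stands where the altered enzyme and the repressed gene stood. If its product collects during recovery, both responses will look too small, and whichever preparation has more background could falsely appear less sensitive. A further mutation or a better repressor helps in the earlier cases, whereas here the easiest thing to change is the wait.

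In suspension-derived protoplasts, resting overnight raises the background and can hide most induction, probably because luciferase accumulates, although the cells' own genes stay responsive. Begin with the schedule that suits those cells: 200 µM D-luciferin at six hours, an hour of baseline, then 1 µM trans-zeatin. Leaf cells may differ, so try four, six and eight hours and overnight in both preparations. Adopt a common rest that gives clear separation from mock relative to well-to-well scatter, however dim the wells.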